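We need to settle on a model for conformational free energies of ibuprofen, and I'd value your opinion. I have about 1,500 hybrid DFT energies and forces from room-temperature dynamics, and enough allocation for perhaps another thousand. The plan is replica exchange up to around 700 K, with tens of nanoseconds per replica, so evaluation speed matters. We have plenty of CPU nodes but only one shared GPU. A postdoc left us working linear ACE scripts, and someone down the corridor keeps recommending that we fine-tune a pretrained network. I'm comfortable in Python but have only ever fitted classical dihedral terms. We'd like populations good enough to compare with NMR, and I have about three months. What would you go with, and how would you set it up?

I'd use linear ACE, since it suits your CPUs and you have working scripts. Start with correlation order 3, degree 10 to 12, a 5 to 6 Å cutoff, isolated-atom reference energies and a smoothness prior. Check that the scripts don't subtract the mean energy or fit an intercept, since either can turn an unsampled torsion barrier into a dip despite good test errors.

Your data miss the hot geometries, so spend 800 calculations over three or four refitting rounds on 700 to 800 K snapshots and torsion scans, including the acid OH. Keep 200 for testing, aiming for conformer energies within 1 kJ/mol. About eight replicas should suffice.

Fine-tune a pretrained network such as MACE-OFF if ACE still misses that target after a month, and use it to reweight the ACE samples.

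Plan for solvent early, because it shifts populations and ibuprofen dimerizes in chloroform. Compare averaged couplings with dilute spectra, after adding an implicit solvent correction.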